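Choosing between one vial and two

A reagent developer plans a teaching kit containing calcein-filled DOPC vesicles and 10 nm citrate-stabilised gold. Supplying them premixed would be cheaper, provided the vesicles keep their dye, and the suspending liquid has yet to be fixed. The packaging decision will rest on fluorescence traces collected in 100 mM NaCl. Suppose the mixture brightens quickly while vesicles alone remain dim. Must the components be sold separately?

A packaging decision depends on knowing which ingredients are incompatible, and this mixture has three to consider. Gold of this size and coating causes rapid leakage from fluid phosphocholine vesicles in the presence of NaCl. With only the gold or only the salt, release is negligible. The dim control shows that vesicles tolerate saline, but says nothing about whether they tolerate gold in another liquid. Rejecting the single vial on this evidence would overlook the simplest change, which is to replace the salt.

The comparison needed for the decision is made as follows.

1. Prepare one batch of vesicles containing 50 mM calcein in 3 mM citrate at pH 6.5.
2. Remove untrapped dye by gel filtration into 500 mM sucrose with 3 mM citrate. Sucrose provides osmotic support without adding ions.
3. Set up triplicate wells at 250 μM lipid in sucrose and in 100 mM NaCl, each with and without the intended gold dose. To separate ionic from osmotic effects, match both media to the measured internal osmolarity.
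4. Record fluorescence with excitation at 494 nm and emission at 514 nm.
5. Add 10% (v/v) Triton X-100 and measure the maximum, M, after 30 minutes.
6. Calculate the released fraction as (F − C)/(M − C), where F is the reading with gold and C is the gold-free reading in the same medium.

The expected outcome is rapid loss in saline and almost none in sucrose. Both findings belong in the product specification, since the saline result describes what a customer would see after diluting the mixture into that buffer. The specification should claim dye retention rather than an absence of interaction, because small gold particles bind to these membranes in low salt.

The developer should take the single vial forward into ordinary shelf-life testing in sucrose medium, and specify that same medium as the kit's diluent.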